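A plant biologist might expect more bacteria to deliver a gene-silencing vector to more seedlings. Yet when germinated bottle gourd seeds soak for a day, success is greatest at a fairly low bacterial density and drops steeply in dense suspensions, perhaps because the load provokes plant defences.

Plasma preparation has a similar turning point. Centrifuging blood removes platelets, which would otherwise exaggerate the measured level of sphingosine 1-phosphate, a signalling lipid. With prolonged, forceful spinning the level creeps back up, possibly through leakage from packed red cells. Neither procedure keeps improving as it is intensified.

Consider a worked case.

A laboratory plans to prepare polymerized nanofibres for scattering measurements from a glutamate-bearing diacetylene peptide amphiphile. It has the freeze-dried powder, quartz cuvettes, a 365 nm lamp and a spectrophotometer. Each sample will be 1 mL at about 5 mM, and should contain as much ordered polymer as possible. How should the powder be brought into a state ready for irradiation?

The adjustable force here, corresponding to bacterial density or spin, is the drive to assemble. Because the reaction needs aligned monomers, it seems sensible to acidify until a gel forms. Doing so would overshoot, leaving more unreacted material in samples meant to represent the polymer.

The analogies cannot say where the turning point lies. It is a particular fact about this amphiphile that it polymerizes best at pH 7, substantially less at pH 5 and scarcely at pH 9. Removing charge probably favours packing that is less suited to reaction.

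Dissolve the powder in salt-free water at pH 7. Expect a mobile liquid, which can already hold long fibres and may merely thicken under the lamp. Prepare pH 5 and 9 samples too, and collect spectra from 30 seconds to one hour. Rank them by integrated absorbance between 400 and 700 nm, look for a high 640/530 nm ratio as the sign of order, and test finer pH steps around the leader.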